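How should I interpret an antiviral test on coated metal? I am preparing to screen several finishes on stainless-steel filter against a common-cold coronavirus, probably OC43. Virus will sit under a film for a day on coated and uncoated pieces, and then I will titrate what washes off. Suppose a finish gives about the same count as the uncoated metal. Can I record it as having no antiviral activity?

Each count is what remains after both natural decay and contact with a surface, and bare metal is one of those surfaces. Stainless-steel filter cuts recoverable OC43 by about 4.5 log in 24 wet hours, whereas plastic loses under 1 log. Equal counts can therefore mean that both pieces removed a great deal.

Run three sterile plastic Petri dishes with the same inoculum, film, temperature, humidity and time. Also recover virus from extra bare pieces straight away. With mean log₁₀ titres per cm², immediate minus plastic is decay, and plastic minus bare is the metal's effect. Check that second difference, especially if you choose another coronavirus.

If bare stays near plastic and well above the detection limit, bare minus coated is enough, and zero means no detectable activity under those conditions.

If bare falls far below plastic, also report plastic minus coated, marked as a nonstandard figure for the whole piece. A finish can look good on that figure while being worse than steel. Record one that merely ties with steel as "no improvement over the substrate", and shortlist only those that beat it.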